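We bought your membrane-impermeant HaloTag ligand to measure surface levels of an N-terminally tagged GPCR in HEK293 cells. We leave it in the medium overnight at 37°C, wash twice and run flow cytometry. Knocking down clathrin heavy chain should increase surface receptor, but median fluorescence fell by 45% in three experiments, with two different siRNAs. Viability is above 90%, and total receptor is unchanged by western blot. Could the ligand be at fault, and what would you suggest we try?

The ligand is probably fine, and the overnight incubation is the likeliest cause. Labeling is covalent, so receptors labeled at the surface stay fluorescent after internalization. Control cells accumulate dye inside all night, and clathrin knockdown reduces that uptake, lowering total fluorescence even if surface receptor rises.

1. Label only the surface pool. Chill the cells, add ligand at your usual concentration for 30 to 60 minutes on ice, wash three times and keep them cold until analysis. Labeling is slower in the cold, so titrate to confirm saturation.
2. Run the overnight protocol alongside and image both. Internal puncta in overnight controls, with fewer after knockdown, would support this explanation. Cold labeling should give a clean rim.
3. Include cells without HaloTag to measure nonspecific uptake, and use fluorescent transferrin to confirm that endocytosis is inhibited.

If the decrease persists with cold labeling, surface receptor may really be lower, since prolonged clathrin depletion can also disturb sorting and recycling. Confirm this by surface biotinylation or by staining cold, unpermeabilized cells with an antibody against an extracellular epitope.

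Detach cells with EDTA, because trypsin can cleave the exposed receptor or tag.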